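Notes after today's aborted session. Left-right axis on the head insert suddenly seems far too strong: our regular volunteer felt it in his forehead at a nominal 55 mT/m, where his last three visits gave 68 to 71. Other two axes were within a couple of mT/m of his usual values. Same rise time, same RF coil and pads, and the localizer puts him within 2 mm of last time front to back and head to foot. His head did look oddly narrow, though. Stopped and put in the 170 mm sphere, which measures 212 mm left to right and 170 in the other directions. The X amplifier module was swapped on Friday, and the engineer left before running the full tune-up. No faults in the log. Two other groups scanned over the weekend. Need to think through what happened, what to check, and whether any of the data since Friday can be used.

X is almost certainly running 25% too strong, most likely from an uncalibrated gain on the new module. The sphere gives 212/170 = 1.25, so his nominal 55 was really about 69 mT/m, his usual threshold. The narrow head doesn't fit, because a stronger gradient should stretch the image. I'll measure the saved localizer against his last one and check orientation and display aspect. If it really is narrow, the gain may be unstable.

Nobody gets scanned until this is fixed, since the stimulation monitor probably underestimates X too. I'll tell the MR safety lead and both groups today, file an incident report, and ask whether their participants felt anything.

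Before anything is adjusted, I'll save the raw data, logs and calibration files, and repeat the sphere with readout and phase swapped. The engineer needs to check module gain, configuration and actual current, then finish the tune-up, including eddy currents and shims. I want 170 mm within about 1% on every axis.

Everything since Friday is suspect. If weekend images show the same stretch, structurals and fMRI can probably be rescaled, though not trusted for fine morphometry. Diffusion b-values along X were about 1.56 times nominal, so both b-values and directions need recomputing, and quantitative studies should rescan. I'll exclude today's X threshold and repeat it after recalibration.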